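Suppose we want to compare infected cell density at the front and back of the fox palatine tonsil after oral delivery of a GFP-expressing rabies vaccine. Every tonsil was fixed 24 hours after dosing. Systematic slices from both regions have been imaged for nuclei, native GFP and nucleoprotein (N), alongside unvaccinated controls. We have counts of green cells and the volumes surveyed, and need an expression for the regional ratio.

Let I cells contain N, and let a fraction f of them lack GFP. The green count is then G = I × (1 − f). From day 2, N accumulates and some stained cells show no fluorescence, so later samples need counting by N.

These tonsils were all fixed on day 1, when the markers coincide. Thus f is approximately zero and G approximates I, so the green counts serve as they are. Divide each by its surveyed volume V, and calculate (G_front / V_front) / (G_back / V_back) for each fox.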